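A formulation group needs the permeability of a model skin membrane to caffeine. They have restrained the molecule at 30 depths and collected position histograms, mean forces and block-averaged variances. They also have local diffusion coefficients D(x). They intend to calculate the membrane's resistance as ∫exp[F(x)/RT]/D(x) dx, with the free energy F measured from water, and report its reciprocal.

Because F is exponentiated, a barrier error of 6 kJ/mol changes permeability about tenfold. Consider, then, how the observations arise.

A histogram value with its restraint bias removed equals F(x) plus a window offset and sampling error. A mean force, signed as a gradient, estimates F′(x).

Represent F by a Gaussian process g with kernel w² exp[−(x−x′)²/(2ℓ²)]. In reality F = g + δ, where δ is structure the kernel misses. Treating the errors as independent gives

residual variance = sampling variance + mismatch variance + numerical variance.

Block averaging estimates only the first term. Supplying that alone forces g to reproduce the rest, which can collapse ℓ and distort the barrier. We therefore infer one total variance per data type:

C = K + blockdiag(σf²I, σd²I),

where K covers values and derivatives jointly. Integrating out the offsets, with window indicators H that vanish for forces, gives P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Predicting each observation yᵢ from the others yields the score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

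Add broad log priors, sample the logarithms of ℓ, w, σf and σd, and calculate permeability from a conditional profile drawn for each sample. The resulting interval may still be too narrow.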